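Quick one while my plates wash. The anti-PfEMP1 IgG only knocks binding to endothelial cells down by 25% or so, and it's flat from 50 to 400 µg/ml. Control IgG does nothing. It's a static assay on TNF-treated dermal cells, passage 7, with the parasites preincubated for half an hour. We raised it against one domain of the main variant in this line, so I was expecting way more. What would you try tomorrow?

I'd test whether the remaining binding uses another receptor. The plateau suggests your IgG is already saturating, so more antibody or longer preincubation is unlikely to help.

- Most likely, you're blocking one interaction while another holds. TNF-treated dermal cells can offer CD36, ICAM-1 and EPCR, and one PfEMP1 can bind two receptors through different domains. The fix is to combine antibodies against both domains.
- The culture may have switched, leaving only some parasites with your variant. If so, reselect with the antibody or thaw an early stock.
- The IgG may recognise native protein poorly or miss the binding site, which would call for a better folded or larger immunogen.

Tomorrow, stain live trophozoites with your IgG by flow first. A small positive fraction points to switching, while uniformly weak staining points to the antibody.

Then run the assay with anti-CD36 (FA6-152), anti-ICAM-1 (15.2), both together and an isotype control, at 10 to 20 µg/ml on the endothelium for 30 minutes. Do each with and without your IgG at 100 µg/ml, kept in throughout. If it adds nothing to one blocker but nearly abolishes binding with the other, it's blocking the first one's pathway. Check receptor levels on a spare well too, since CD36 often falls with passage.

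If that's ambiguous, use purified receptor spots, where blocking one interaction should show clearly.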